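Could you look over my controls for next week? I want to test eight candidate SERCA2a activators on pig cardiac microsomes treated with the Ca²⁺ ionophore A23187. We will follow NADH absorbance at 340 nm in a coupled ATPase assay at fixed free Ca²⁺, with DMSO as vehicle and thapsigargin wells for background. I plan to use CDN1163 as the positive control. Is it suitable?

Yes, it is. CDN1163 needs care as a reference in HL-1 caffeine-release assays, where a 2 h incubation both raises the Ca²⁺ peak and prolongs its decay in a dose-dependent way. You will be measuring steady ATP hydrolysis in vesicles that the ionophore keeps from building a Ca²⁺ gradient. There is no transient to prolong, whatever causes the slowing in cells.

Run the assay in the ordinary way. Match DMSO, microsomal protein, temperature and free Ca²⁺ across wells, and include a concentration series of each candidate and of CDN1163. Start the reaction with ATP and fit the linear part of the fall in absorbance. Subtract the rate with thapsigargin to isolate SERCA activity, then calculate:

Percent activation = 100 × (corrected compound rate / corrected vehicle rate − 1).

Fit activation against concentration and report the results as microsomal potencies, since values in cells can differ by more than tenfold. You need no decay measurement for this experiment, so go ahead with CDN1163 as your positive control.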